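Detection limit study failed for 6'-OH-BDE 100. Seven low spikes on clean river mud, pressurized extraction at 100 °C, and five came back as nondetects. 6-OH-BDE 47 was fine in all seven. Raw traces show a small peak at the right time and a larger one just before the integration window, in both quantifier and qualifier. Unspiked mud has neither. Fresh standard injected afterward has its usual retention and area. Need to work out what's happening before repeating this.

Most likely, your window is missing converted analyte. 6'-OH-BDE 100 transforms, probably by rearrangement, into a slightly earlier-eluting OH-pentaBDE, and pressurized extraction enhances this. The early peak comes from the spike and shares both transitions, while the normal fresh standard argues against instrument trouble. 6-OH-BDE 47 need not behave the same way.

First, sum both peaks in all seven runs, the standards and the blanks. A fairly steady sum near the expected area supports conversion. Then add fresh standard to a finished extract. Growth at the correct time rules out a matrix shift. If the early peak grows instead, dilute the extract and match its solvent to the starting mobile phase. Inject the actual spiking solution too, and replace it if it contains much more of the early peak than fresh standard.

Repeat the seven spikes with method blanks, adding the carbon-13 analogue before extraction, if available. It converts too, so use it to locate both peaks in every injection, and sum them in each channel before taking the ratio. Check and report spike recovery, since the product may respond differently and results can still run low.

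If recovery stays poor, compare duplicate mud spikes extracted at 100 °C, at about 40 °C and by shaking at room temperature, using ten times your low spike so both peaks are measurable. Include a blank extract spiked before cleanup. If the early peak tracks temperature, adopt the coolest extraction that recovers well. If it is large throughout, look for basic conditions or heat during cleanup and evaporation.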